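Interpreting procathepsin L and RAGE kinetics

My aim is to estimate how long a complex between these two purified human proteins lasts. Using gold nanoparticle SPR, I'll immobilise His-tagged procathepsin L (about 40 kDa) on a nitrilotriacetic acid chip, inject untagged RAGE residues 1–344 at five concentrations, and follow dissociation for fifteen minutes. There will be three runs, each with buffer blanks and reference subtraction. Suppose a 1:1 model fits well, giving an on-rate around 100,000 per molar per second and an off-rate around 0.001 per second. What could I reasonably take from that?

Let's ask what a 1:1 SPR analysis relies on. It suits folded, soluble proteins, with one partner staying intact on the surface and the other binding as single molecules.

Could tethering distort procathepsin L? It is a compact, folded proenzyme, and we are holding it by a tag, without chemically modifying its surface. Obstructing some molecules would mainly reduce the signal or slow association. To create binding or greatly change its lifetime, capture would have to remodel the binding surface, which is unlikely here.

Does it stay on the chip? His-tagged proteins can leak from NTA, but loss would need to approach 0.001 per second to dominate our decay. That would strip over half the ligand in fifteen minutes and be obvious in buffer blanks over the loaded surface. Smaller drift is largely subtracted.

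Does RAGE bind singly? It can self-associate, which could prolong binding through avidity. However, our construct lacks the membrane anchor, and the ectodomain should be mostly monomeric at the submicromolar concentrations appropriate here. Substantial avidity would also tend to give a slow tail and spoil the fit across five concentrations.

We can therefore reasonably report a dissociation constant near 10 nM and a mean complex lifetime of about 1,000 seconds, or 17 minutes, corresponding to a half-life near 12 minutes. Our window captures about 60% dissociation, enough to support that estimate. It describes the purified proteins at this buffer composition and temperature, and the lifetime on cells may differ.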